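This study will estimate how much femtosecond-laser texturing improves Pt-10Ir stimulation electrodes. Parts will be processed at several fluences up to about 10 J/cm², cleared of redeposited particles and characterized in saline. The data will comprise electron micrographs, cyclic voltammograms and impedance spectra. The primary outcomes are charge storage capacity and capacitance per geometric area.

Primary estimates will come from electrodes cleaned by CO₂-snow jet. At the highest fluence, even one minute of ethanol sonication can detach 5–10 µm pieces of texture, biasing both outcomes downward on apparently undamaged surfaces. Snow offers comparable stability with smaller losses, up to 2–4 µm.

Because these sizes are provisional, we will measure missing features at matched locations before and after cleaning, and adopt the mildest spray that clears the particles. Conditions will be ranked only if cycling alters their surfaces much less than those of uncleaned controls.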